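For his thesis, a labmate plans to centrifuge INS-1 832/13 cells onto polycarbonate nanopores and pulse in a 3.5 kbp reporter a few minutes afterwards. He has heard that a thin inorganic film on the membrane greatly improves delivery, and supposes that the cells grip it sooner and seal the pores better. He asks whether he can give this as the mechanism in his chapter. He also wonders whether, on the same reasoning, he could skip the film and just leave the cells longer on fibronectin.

He can state the effect as fact, but he should offer the mechanism only as a possibility. The film is alumina. INS-1 cells pulsed minutes after centrifugation take in far more plasmid through it than through bare, PVP-coated or fibronectin-coated polycarbonate, all of which deliver very little. He can also rule out simple narrowing, because coated 300 nm pores beat bare and PVP-coated 200 nm ones.

His idea is plausible. Cells allowed to settle spread out singly on alumina, whereas they clump within five hours on bare or PVP-coated plastic. That behaviour does not demonstrate a tighter seal during pulsing, however, and the coating might instead help DNA move through the channels. A fair sentence would be: "Alumina markedly improves delivery to freshly spun INS-1 cells, possibly through better early adhesion and sealing, or through easier plasmid passage."

Nor should he build his protocol on waiting. Slow attachment has not been shown to be why fibronectin fails here. A working protocol with hours of culture on fibronectin is reasonable to keep, but he cannot assume that a delay will rescue poor delivery.

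His procedure should be as follows.

1. Select PVP-coated membranes of about 0.6% porosity with nominal 200 nm pores.
2. Apply roughly 12 nm of alumina by atomic layer deposition at 90 °C.
3. Load the cells with a one-minute spin at 200g.
4. Stand the membrane on Milli-Q water containing 0.2 mg/ml plasmid.
5. Using a 0.5 mm electrode spacing, pulse at 28 V and 40 Hz, with 200 µs pulses, for two 40-second trains.
6. On the first run, read YOYO-1-labelled plasmid immediately by flow cytometry, alongside fibronectin and unpulsed samples.
7. At 48 hours, record both expression and total cells, since the treatment lowers cell numbers.

The coating works whichever explanation is right, so he should use alumina and keep his short schedule.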